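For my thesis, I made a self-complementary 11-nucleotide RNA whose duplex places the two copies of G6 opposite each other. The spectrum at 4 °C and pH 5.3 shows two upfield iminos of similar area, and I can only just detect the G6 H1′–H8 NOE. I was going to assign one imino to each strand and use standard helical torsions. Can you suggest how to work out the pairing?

Your two peaks probably represent states: a bonded anti imino and an exposed syn imino. Each G6 visits both as a Hoogsteen pair reverses orientation. That motion can broaden the syn NOE, so its faintness cannot justify anti torsions.

Test this model with N1-methylguanosine on just one side. You will need distinct complementary strands retaining the same flanks, plus their unmethylated control, to avoid methylating both partners. Look for a C8 resonance around 4 ppm downfield of the anti cluster, and check that methylation removes the syn imino while scarcely disturbing the rest.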